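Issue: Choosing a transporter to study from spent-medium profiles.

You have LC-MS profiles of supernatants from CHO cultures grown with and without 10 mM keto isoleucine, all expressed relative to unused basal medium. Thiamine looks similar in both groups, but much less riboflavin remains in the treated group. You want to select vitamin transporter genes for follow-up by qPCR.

Action: Establish that the cells took up the missing riboflavin before ordering primers. Keto isoleucine can deplete it in fresh medium, possibly by over half, although that estimate is rough. Steady thiamine offers no reassurance, because thiamine is essentially spared.

Quantify riboflavin in each complete medium against a labeled internal standard, and incubate cell-free portions alongside the cultures. Estimate consumption as each medium's own starting concentration minus its final culture concentration, less the cell-free loss. Normalize to viable cell-days, and pursue riboflavin transport only if a difference remains.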